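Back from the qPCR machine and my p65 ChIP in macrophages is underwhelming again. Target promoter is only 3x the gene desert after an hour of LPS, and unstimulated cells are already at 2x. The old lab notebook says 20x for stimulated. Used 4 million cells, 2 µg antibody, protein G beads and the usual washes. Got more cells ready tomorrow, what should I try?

My first bet is that the cells are responding weakly or you are missing the binding peak. Tomorrow, use a fresh LPS aliquot at 100 ng/ml, vortexed well, and fix at 0, 30 and 60 minutes. Stain a parallel well for p65 at each time. If it stays cytoplasmic, the problem is stimulation, whereas strong nuclear staining points to the ChIP.

- If stimulation is weak, change the LPS lot and use low passage cells or a fresh primary preparation. Rest them overnight after plating. A 2x baseline can be ordinary open chromatin background, so suspect preactivation only if untreated cells show nuclear p65.
- Crosslinking is the next suspect, because formaldehyde alone captures p65 inefficiently. Wash with PBS, fix with 2 mM DSG in PBS for 30 to 45 minutes at room temperature, then with fresh 1% formaldehyde for 10 minutes, and quench with 125 mM glycine. Dissolve the DSG in dry DMSO just before use.
- The antibody may have changed. Compare its catalogue and lot numbers with the notebook, since polyclonal lots vary considerably. If possible, run a second ChIP-validated antibody alongside at its recommended amount.
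- Shearing may be off. Check that decrosslinked input runs at about 200 to 500 bp. Double-fixed cells often need extra sonication, but too much damages epitopes.

Your cell number and beads are reasonable, so keep those and the washes. If cells are limited, prioritise untreated and 30 minute samples, each with and without DSG. Save a well for RNA at one hour to confirm Tnf induction, and include the Nfkbia promoter as a ChIP positive control.

Look at percent input as well as fold enrichment. Low target recovery suggests stimulation, fixation or antibody, while a high desert signal calls for preclearing and an extra high salt wash. If Nfkbia works but your target doesn't, try two to four hours of LPS, since some promoters recruit p65 late.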